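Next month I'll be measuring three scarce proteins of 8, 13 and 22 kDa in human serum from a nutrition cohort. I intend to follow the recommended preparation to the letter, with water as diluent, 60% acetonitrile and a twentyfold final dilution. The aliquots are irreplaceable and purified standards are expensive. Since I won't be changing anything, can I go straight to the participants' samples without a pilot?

Keep that recipe, but check the recovery of all three proteins in spare serum before you thaw the cohort. Water with 60–65% acetonitrile leaves small, scarce markers mostly soluble as a group. Any one member can behave differently, and your conclusions will rest on three particular members. Likewise, the expected removal of about 95% is an average across the major abundant proteins. A large pellet and a clear liquid tell you nothing about where your targets went.

The pilot needs little material.

1. Spike a spare serum pool with known amounts of the three intact proteins. Peptide standards will not do, because they need not precipitate as whole proteins do.
2. Mix 10 µL of this serum with 70 µL water. Make matching tubes with 140 mM NaCl and with whichever diluent your laboratory normally uses.
3. Pipette 120 µL acetonitrile into each and incubate at 20 °C for one hour.
4. Centrifuge for ten minutes at 12,000 × g and draw off the supernatants.
5. Dry supernatants and pellets, and dissolve both in the same buffer.
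6. Determine how much of each target, and how much albumin, is in each fraction.

The extra tubes show how much the diluent matters for your proteins. At this dilution, PBS or 50 mM phosphate at pH 7.5 makes small markers precipitate at lower solvent percentages and closes the window you are relying on, so write "water" explicitly on the bench sheet. Losing a target in NaCl but not water suggests salt, while losing it only in your laboratory's diluent suggests that solution's pH or ingredients.

For a target that pellets in every tube, test water with 45–70% acetonitrile, watching albumin too, since much more abundant protein remains at 50%. Release the cohort aliquots once each target shows adequate recovery with good albumin removal.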